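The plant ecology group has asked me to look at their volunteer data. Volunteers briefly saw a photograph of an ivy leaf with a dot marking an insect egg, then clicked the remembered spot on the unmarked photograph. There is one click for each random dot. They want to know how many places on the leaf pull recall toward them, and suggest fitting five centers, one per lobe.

Five centers would merely hand back our guess, even if I moved them to the lobe tips. I need the entire density. I'll start roughly 500 random dots and relay each click to a fresh volunteer as the next target, for around 20 generations or until the distribution settles. Faint shared biases will build up, probably into unequal peaks and ridges near margins and tips. I'll apply Gaussian smoothing at 0.04 of image size, keep peaks that withstand other widths and split halves, and state viewing time and smoothing beside any count.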